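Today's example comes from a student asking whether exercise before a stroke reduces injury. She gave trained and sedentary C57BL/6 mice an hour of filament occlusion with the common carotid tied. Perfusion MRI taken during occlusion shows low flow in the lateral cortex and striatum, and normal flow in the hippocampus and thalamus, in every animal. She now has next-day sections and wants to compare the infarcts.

When you hear that a carotid was tied in this strain, think about the posterior cerebral artery. In a mouse lacking its basilar connection, that tie cuts off the hippocampus and thalamus, and the lesion can be twice as big. We prevent that by leaving the carotid open, tying the pterygopalatine artery temporarily, and using a short coating.

But look at her scans. Those structures were normally perfused in every mouse while the tie was on. The ischemia we were worried about did not occur, so she can analyze the experiment in the ordinary way.

She codes the sections, traces the tissue, and multiplies summed areas by section spacing. She subtracts surviving volume on the stroke side from the opposite hemisphere's volume, divides by that opposite volume, and multiplies by 100. Then she compares group means with a confidence interval, keeping the animals that meet her original criteria.

Experience with this complication varies among labs, so check posterior sections in your own mice. Her comparison can go ahead as planned.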